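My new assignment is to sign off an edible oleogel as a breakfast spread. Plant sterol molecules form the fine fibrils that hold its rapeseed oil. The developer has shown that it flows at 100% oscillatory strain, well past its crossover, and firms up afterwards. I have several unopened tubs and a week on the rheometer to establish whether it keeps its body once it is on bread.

What does a knife actually do? Moving just a centimetre over a millimetre of spread gives roughly 1000% strain. The developer's test is gentle by comparison, and seeing G″ exceed G′ doesn't mean that the fibrils were broken up. Almost complete healing there could coexist with hardly any after spreading.

So I need to reach about 700%. I'll take a stable baseline in the linear region, then work upward from 100% in steps of 100%, allowing 3 minutes for deformation and 30 for gentle monitoring each time. Every recovered G′ gets expressed as a percentage of that first baseline, because comparing neighbouring steps would disguise a steady decline.

To distinguish large strain from repeated handling, I'll also give untouched portions three rounds at either 100% or 700%, with 10 minutes on and 50 recovering. Oily samples may slide, so I'll confirm low values at a second gap.

Both figures will go in the report, with approval depending chiefly on the severe one. The 700% ceiling isn't well established across materials, so I'll push further if the spread survives it.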